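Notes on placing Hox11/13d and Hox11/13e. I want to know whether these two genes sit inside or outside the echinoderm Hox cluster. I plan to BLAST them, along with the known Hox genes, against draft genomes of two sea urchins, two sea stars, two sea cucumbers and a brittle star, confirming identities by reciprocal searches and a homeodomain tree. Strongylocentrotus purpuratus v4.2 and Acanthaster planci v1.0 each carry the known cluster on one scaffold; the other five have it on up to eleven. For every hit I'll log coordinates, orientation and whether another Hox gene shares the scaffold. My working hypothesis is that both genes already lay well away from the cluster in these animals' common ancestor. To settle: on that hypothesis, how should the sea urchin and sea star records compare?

The detail that matters is how continuous the assemblies are. Where the known cluster is spread over as many as eleven scaffolds, a gene alone on a scaffold could be a cluster member stranded by an assembly break. Could that make both genes look detached everywhere? It would require the cluster to be broken in the best assemblies too, but S. purpuratus and A. planci each carry it in one piece. A gene lying among the known Hox genes should therefore appear on that scaffold. For the same two genes to drop into gaps or just off the ends in two independent assemblies would be quite a coincidence, and my coordinates will show how much Hox-free sequence surrounds each hit. These two genomes can carry the comparison.

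On my hypothesis, the sea urchin and sea star records should agree. In both S. purpuratus and A. planci, Hox11/13d and Hox11/13e should fall outside the span of the known cluster, most likely on other scaffolds with none of the established Hox genes, or otherwise far along the cluster scaffold. The hypothesis does not require the two genes to be near each other. Their coordinates and orientations need not match between species either, since scaffold direction is arbitrary and the lineages have had hundreds of millions of years to rearrange.

The second urchin and second sea star should likewise show neither gene beside a known cluster member, although they, the sea cucumbers and the brittle star give weaker support. A confirmed copy embedded in any cluster would count against the hypothesis for that gene.

Sea urchins and sea stars lie on opposite sides of the deepest split among the classes sampled. If both genes are detached in both, the simplest reading is that they already lay outside the cluster in the common ancestor of all seven species.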